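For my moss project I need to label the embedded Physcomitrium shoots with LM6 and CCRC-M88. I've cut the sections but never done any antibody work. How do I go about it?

Use indirect immunofluorescence, with each antibody on separate sections. LM6 is a rat antibody to arabinan and needs an anti-rat secondary, while CCRC-M88 is a mouse antibody to xyloglucan and needs anti-mouse. Alexa Fluor 488 conjugates suit both.

I'm assuming you have LR White sections about 0.5 to 1 µm thick. Dry them onto adhesive slides at about 40 °C overnight and ring them with a hydrophobic pen. Work at room temperature in a closed box with damp tissue, using 30 to 50 µl per ring, and never let the sections dry between steps.

- Block for 30 to 60 minutes in phosphate-buffered saline (PBS) containing 3% skimmed milk powder or BSA.
- Replace this with primary antibody diluted 1:10 in blocking solution for 1 to 2 hours, or overnight at 4 °C.
- Wash in PBS three times for 5 minutes each.
- Add the matching secondary at 1:200 in blocking solution for an hour, keeping the slides dark from here on.
- Wash as before, stain with 0.01% Calcofluor White for 5 minutes to outline the walls, and rinse well.
- Mount in antifade and image with the FITC filter for antibody and the UV filter for Calcofluor.

Include a no-primary control for each secondary and photograph it at the same exposure, because moss tissues can autofluoresce. A section of Arabidopsis stem makes a useful positive control. Practise on spare sections first, pipetting beside the tissue so that it doesn't lift.

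If the signal is weak, try 1:5 overnight. If background is high, dilute the secondary further and wash for longer. Pectin can mask xyloglucan, so try pectate lyase pretreatment before accepting a negative CCRC-M88 result. LM6 also recognises arabinogalactan proteins in this moss, so report its signal as the arabinan epitope without assuming that it is pectin.

Wax sections need dewaxing and rehydrating first, and epoxy sections often label poorly unless etched.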